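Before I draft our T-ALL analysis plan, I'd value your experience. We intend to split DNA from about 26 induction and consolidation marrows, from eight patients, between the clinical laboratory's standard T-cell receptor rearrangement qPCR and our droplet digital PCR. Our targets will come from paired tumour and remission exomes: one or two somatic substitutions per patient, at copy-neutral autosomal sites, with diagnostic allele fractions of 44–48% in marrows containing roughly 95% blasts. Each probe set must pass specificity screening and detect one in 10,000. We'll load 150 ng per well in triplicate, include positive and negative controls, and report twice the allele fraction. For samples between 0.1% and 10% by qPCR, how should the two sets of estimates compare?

Let's start with what the standard assay relies on. Rearrangement qPCR was built for lymphoid clones in which each cell carries a fixed number of copies of a stable DNA marker that normal cells lack. We need our substitutions to have the same properties.

Could one or two mutations represent only part of the leukaemia? With 95% blasts, a heterozygous, copy-neutral mutation in every blast should have an allele fraction of 47.5%. Our 44–48% puts these in roughly 93–100% of blasts, so they are effectively clonal, and doubling is the right conversion. To get even a twofold underestimate, half the surviving disease would have to lack the marker. That requires strong selection of a small marker-negative population or loss of the mutant allele. It could happen in an occasional patient, but is unlikely to shape results during induction and consolidation, and receptor rearrangements carry a similar risk.

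Next we ask whether there are enough molecules. At about 6.6 pg per cell, 450 ng represents roughly 68,000 cells. At 0.1% disease we load about 68 mutant copies, and perhaps read 40–60 after droplet losses. That gives a counting error of roughly 15%, at an allele fraction of 0.05%, comfortably above our validated detection level. At 10%, we have thousands of copies. Sampling will therefore widen the scatter at the bottom of the range without shifting the estimates systematically.

We should expect the two methods to agree closely from 0.1% to 10%, lying near the identity line on log axes, with most pairs within roughly twofold. Much of that scatter will come from the qPCR and its standard curve. For the plan, we can keep twice the allele fraction, assess agreement using log ratios grouped by patient, and investigate marker loss or clonal selection if a patient repeatedly differs by more than about threefold.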